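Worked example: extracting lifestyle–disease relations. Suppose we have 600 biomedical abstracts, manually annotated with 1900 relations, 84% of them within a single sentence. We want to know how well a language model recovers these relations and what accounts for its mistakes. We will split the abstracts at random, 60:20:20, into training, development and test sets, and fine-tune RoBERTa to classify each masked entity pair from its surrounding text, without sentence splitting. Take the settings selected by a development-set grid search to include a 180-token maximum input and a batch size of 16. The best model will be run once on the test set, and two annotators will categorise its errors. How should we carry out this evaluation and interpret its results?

RoBERTa classifies each candidate pair from a window of text containing the two masked entities. Without sentence splitting, that window can cross sentence boundaries, provided both mentions fit inside it.

Could 180 tokens be too short, given that abstracts are often longer? At roughly 30 to 45 tokens per sentence, a window placed around the pair holds four to six sentences. That covers essentially all of the 84% of relations within one sentence, and most of the remainder, which usually link nearby sentences. The length was also selected on development performance, so it is unlikely to cost much, and we keep it.

We split by abstract into 360 training, 120 development and 120 test documents, label unannotated candidate pairs as negatives, and freeze the model before testing. The test set should contain roughly 380 relations, about 60 of them crossing sentences. A prediction is correct when both the pair and the relation type match, and every unrecovered annotation is a false negative. We report precision, recall and F1, with confidence intervals from resampling abstracts.

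The two annotators independently sort false positives and false negatives into categories such as ambiguous wording, confused relation types, cross-sentence inference and annotation mistakes, then report agreement and reconcile differences.

The scores estimate performance on similar abstracts with entities already identified, to within several percentage points, and the largest error categories show where improvement would pay most.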